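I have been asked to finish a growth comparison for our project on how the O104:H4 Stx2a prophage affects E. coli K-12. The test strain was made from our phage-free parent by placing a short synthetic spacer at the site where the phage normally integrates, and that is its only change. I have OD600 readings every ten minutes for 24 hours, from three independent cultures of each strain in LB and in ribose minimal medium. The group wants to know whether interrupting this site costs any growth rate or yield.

The name of that phage makes me pause over yield. K-12 carrying it, or a close relative, can keep pace with its parent in plain LB and then fall early in stationary phase to roughly 10-30% of the parent's final OD, apparently because the prophage induces unprompted. With such a lysogen, I would need the full curve and the phage-to-chromosome copy ratio in each medium before blaming metabolism.

My strain, though, came from the phage-free parent and received only a spacer. It has no Stx2a prophage to induce and no corresponding target for qPCR. An ordinary growth comparison will answer the question.

1. I will subtract the matching medium blank and plot every culture, looking for bubbles, evaporation and readings beyond the instrument's linear range.

2. I will fit ln(OD) against time over the straight exponential stretch. The slope is the growth rate, and the doubling time is ln(2) divided by that slope. If nutrients carried over from an LB starter give two growth phases on ribose, I will fit the second.

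3. I will take the 24-hour OD as the yield, provided the curve has leveled off. A culture that is still climbing gets reported as unfinished, since slow growth would otherwise pass for low yield.

4. For each medium, I will divide the test strain's doubling time and yield by those of the parent grown alongside it.

5. I will report those ratios with confidence intervals, treating each independent culture as one replicate. With only three, a small cost could go undetected.

If the edited strain consistently grows more slowly or levels off lower, I will report a growth cost associated with interrupting the site. If the curves coincide, I will report no detectable cost in these two media.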